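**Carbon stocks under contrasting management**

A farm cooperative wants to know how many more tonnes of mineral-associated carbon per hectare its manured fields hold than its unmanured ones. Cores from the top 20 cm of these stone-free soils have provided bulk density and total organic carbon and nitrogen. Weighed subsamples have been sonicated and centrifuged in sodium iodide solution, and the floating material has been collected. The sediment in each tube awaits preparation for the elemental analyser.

Dry the sediment without washing it. Rinsing seems tidy, but it dilutes the salt that keeps sodium-saturated particles flocculated, and organic matter leaves with the water. Three washes can cost about a tenth of total soil carbon. Richer soils tend to lose more, so the apparent benefit of manure could shrink.

First confirm that the iodide powder contains negligible C and N. Aspirate the liquid, move the sediment to a tared dish with any transfer water, and dry it to constant mass at about 50 °C. Weigh it with its salt, grind it all and store it in a desiccator. If carbonates are present, acid-fumigate weighed subsamples in a fume hood, since iodine may be released. Agree halogen trapping with the analyser operator.

Pool C (g/kg soil) = measured C (g/kg) × salt-inclusive mass / starting dry soil mass.

Stock (t/ha) = pool C × bulk density (g/cm³) × depth (cm) × 0.1.

Before comparing fields, check that each soil's summed pools approach its bulk carbon. Expect about nine-tenths or better.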